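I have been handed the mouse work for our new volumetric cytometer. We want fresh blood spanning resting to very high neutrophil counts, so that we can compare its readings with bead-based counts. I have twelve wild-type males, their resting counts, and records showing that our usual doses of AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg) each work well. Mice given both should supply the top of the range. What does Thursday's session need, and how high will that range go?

These high counts arise because AMD3100 loosens marrow retention while CXCL1 drives neutrophils out. Given simultaneously, though, these doses can rapidly kill even wild-type mice. I will therefore inject AMD3100, wait 20 minutes, and then inject CXCL1, a schedule that has been tolerated. The effects roughly add, so my range should reach 10 to 14 times baseline, at most about double either agent's response. Evidence for the danger is thin and laboratories differ, so it may not apply here. I will check the staggered schedule in a few mice first, watching continuously with humane endpoints agreed.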